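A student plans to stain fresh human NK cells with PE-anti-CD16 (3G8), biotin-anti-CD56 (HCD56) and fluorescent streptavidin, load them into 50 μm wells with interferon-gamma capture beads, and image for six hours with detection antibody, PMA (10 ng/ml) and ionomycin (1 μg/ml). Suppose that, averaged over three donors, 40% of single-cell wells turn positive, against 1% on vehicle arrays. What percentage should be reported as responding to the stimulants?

Let's start with what the cells meet before they see any stimulant. The 3G8 antibody binds CD16, an activating receptor, and streptavidin can cluster the biotinylated antibody on CD56. CD16 cross-linking can induce interferon-gamma, so we should ask whether we are crediting PMA and ionomycin with something the stain did.

The vehicle arrays tell us how big that effect is. Those cells carry the same stain and spend the same six hours with the same beads and detection antibody, yet only 1% of wells turn positive. Stain-induced secretion, spontaneous secretion and nonspecific bead signal therefore total about one percentage point. That makes sense, because the streptavidin doesn't bind the PE-labelled 3G8, and soluble antibody without deliberate cross-linking is a fairly weak stimulus.

Could the stain instead prime the cells, doing little alone but boosting the response to the drugs? The vehicle arrays can't exclude that. However, PMA activates protein kinase C directly and ionomycin raises calcium directly, so we are already strongly driving the main pathways downstream of CD16. To change our reading, weak receptor engagement would have to recruit a sizeable share of cells that this treatment leaves silent. That is unlikely, and 40% is an unremarkable response for fresh NK cells over six hours.

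So we subtract the background, and 40% minus 1% leaves 39%. If we restrict the denominator to cells that wouldn't have scored positive anyway, we get 39 divided by 99, or 39.4%, which is effectively the same. The student should report that about 39% of single NK cells secreted detectable interferon-gamma in response to PMA and ionomycin within six hours, giving the raw 40% and 1% alongside.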